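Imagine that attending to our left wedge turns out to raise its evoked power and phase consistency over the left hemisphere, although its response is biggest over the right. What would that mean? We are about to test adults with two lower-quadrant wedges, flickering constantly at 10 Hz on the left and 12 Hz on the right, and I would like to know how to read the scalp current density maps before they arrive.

An attention effect can lie away from the response maximum, and yours would be the expected pattern for this display: a contralateral peak with an ipsilateral gain. It would not show that attention does nothing at the peak. However, testing only the strongest electrodes, even after pooling conditions, would overlook the gain by assuming that both share a location. To establish it, compute everyone's attended-minus-unattended evoked power and inter-trial coherence maps for each wedge, and run a two-tailed cluster-based permutation test over the entire scalp.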